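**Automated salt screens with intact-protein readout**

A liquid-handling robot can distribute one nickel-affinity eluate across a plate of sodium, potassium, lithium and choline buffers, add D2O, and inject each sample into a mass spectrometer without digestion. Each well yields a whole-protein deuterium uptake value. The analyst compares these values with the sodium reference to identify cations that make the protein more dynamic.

Exchange the protein into each buffer before loading the plate, or validate dilution by running exchanged protein in every salt with and without imidazole at carryover concentration and matched pH. Uniform dispensing equalizes the dose, but imidazole may alter exchange in only one ionic state, which reference wells alone can miss. For each salt, subtract sodium uptake. Any shift in that difference on adding imidazole, beyond replicate error, is bias. Rank cations by the imidazole-free differences. The evidence for this behavior comes from serotonin transporter in detergent, so measure its size for each new protein.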